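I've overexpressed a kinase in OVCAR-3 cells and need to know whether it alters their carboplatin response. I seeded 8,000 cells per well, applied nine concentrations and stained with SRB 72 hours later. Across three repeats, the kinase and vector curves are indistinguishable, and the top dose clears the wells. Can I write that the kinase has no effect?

For now, write: "We detected no difference at 72 hours and did not test longer exposures." Substantial resistance, even tenfold, can emerge by 120 hours, probably because doomed cells still stain on day three. Your repeats would all share that bias, and empty top-dose wells say little about delayed death at intermediate doses.

1. Set up paired 72-hour and 120-hour exposures of both lines on at least three separate occasions.
2. Reduce seeding to roughly 2,500 to 5,000 cells so that untreated wells keep growing, and fix a baseline plate when you dose.
3. Continue the dilution series downward to capture the later IC50s.
4. Normalize each line to its own untreated wells, and report IC50(kinase)/IC50(vector) at each time, with confidence intervals from the per-experiment log ratios.
5. Should a gap open, use the baseline plate to check for unequal growth, then blot for cleaved PARP and caspase-3 at 120 hours.

This precaution rests on a single cell model. If your curves still coincide, report no detectable effect at either duration.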